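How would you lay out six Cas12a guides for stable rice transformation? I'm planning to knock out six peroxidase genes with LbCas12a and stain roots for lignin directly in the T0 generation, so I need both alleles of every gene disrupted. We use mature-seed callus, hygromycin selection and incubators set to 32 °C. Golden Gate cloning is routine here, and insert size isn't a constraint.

People usually warn that Cas12a is sluggish in the cold, but your incubators are warm enough. The harder issue is that you need many events to succeed in one individual. Under that demand, designs that all "work" can give very different yields, and the simplest one that is mechanistically sufficient may be a poor choice.

For you, that would be a compact array that Cas12a processes itself. In rice it can give mostly incomplete knockouts, even with terminal ribozymes and a strong promoter of its own. Surviving peroxidase alleles could then hide your lignin phenotype.

Put a hammerhead ribozyme before every crRNA and an HDV ribozyme after it, and chain the six units under a maize ubiquitin promoter. Express the nuclease from a separate strong Pol II cassette. It is the combination of individual ribozymes and a dedicated cassette that gets close to complete editing, though the reason is unknown.

Reports from other groups vary, and six targets may do worse than four, so sequence at least 30 independent lines and find the fraction f biallelic at all six. For a 95% chance of one such plant in later batches, grow at least ln(0.05)/ln(1-f) lines.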